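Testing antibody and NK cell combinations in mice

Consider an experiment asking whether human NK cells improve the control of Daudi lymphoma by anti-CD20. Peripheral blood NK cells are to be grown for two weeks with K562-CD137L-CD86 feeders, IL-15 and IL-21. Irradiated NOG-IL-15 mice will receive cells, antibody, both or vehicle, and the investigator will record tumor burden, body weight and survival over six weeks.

The important detail is that the cells would pass directly from cytokine stimulation into an irradiated NOG-IL-15 host. Such transfers cause weight loss within 24–48 hours. Although generally temporary, it is drastic with some donors and can force animals out of a survival experiment for reasons unrelated to their lymphoma.

The culture must therefore end with a rest. Between days 10 and 12, wash the cells and resuspend them in medium lacking cytokines, then harvest on day 14. This prevents the weight loss, probably by reducing NK activation. There is no need to continue stimulation for the sake of efficacy, because rested cells retain CD16, work with anti-CD20 against Daudi tumors, and persist at least as well at about three weeks.

Four days before transfer, irradiate the mice with 0.9 Gy. Give the ten million cells as one intravenous dose. Take a baseline weight and daily weights for at least three days, applying approved humane endpoints. For a Friday injection, then, irradiate the mice on Monday, and wash the cells and withdraw their cytokines on Tuesday.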